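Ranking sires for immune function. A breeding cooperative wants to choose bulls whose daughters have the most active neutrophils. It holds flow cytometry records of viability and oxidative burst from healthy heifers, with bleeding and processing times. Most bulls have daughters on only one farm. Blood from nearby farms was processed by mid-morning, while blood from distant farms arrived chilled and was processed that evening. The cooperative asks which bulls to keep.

These records cannot yet support a ranking. Neutrophils deteriorate despite refrigeration, in either citrate-dextrose or EDTA. Expect weaker bursts from about six hours, and roughly a third of cells apoptotic by twelve. Bulls used on distant farms will therefore look worse, and statistical adjustment cannot reliably separate sire, farm and delay.

Plot burst against delay, then resample the late herds. Use couriers or on-farm isolation to start within three hours of the first bleed, with similar delays everywhere. This limit rests on sparse evidence, so check it against immediately processed paired tubes before ranking.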